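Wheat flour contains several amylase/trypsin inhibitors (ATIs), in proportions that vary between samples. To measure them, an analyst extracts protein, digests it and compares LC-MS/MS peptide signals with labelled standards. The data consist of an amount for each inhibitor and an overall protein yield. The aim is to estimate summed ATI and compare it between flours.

Only protein that reaches the digest can produce peptides. Let T be the true total, fᵢ the share belonging to inhibitor i, and Rᵢ its recovery. Then the observed total is T × ΣfᵢRᵢ.

Three consequences follow. First, peptide standards added after extraction cannot restore Rᵢ. Second, the shares vary between flours, so unequal recoveries rule out a universal correction. Third, gluten recovery appears nowhere in the expression, although it dominates protein yield.

We should therefore maximise recovery of the abundant inhibitors. Relative to mild bicarbonate, hot propanol/Tris/DTT with acetone precipitation tends to reduce it for the major dimers 0.19 and 0.53, and also for the amylase/subtilisin inhibitor WASI. CM terms change little, and the better-recovered chymotrypsin inhibitor has too small a share to compensate. Bicarbonate should thus give the larger sum.

Accordingly, use two 30-minute, room-temperature extractions of 50 mg flour, each with 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8, and combine them for digestion. These recovery patterns are empirical and reports conflict, so test them protein by protein on replicate flour portions prepared each way.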